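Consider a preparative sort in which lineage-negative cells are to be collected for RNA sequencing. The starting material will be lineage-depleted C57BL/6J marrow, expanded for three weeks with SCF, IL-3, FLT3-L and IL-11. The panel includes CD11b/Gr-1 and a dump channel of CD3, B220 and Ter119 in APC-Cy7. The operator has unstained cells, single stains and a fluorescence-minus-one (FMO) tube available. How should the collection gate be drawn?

A sort gate drawn from the FMO alone can send many lineage-negative cells to waste. In cultures of this kind, mast cells can be the majority by about two weeks. They can bind antibodies nonspecifically and form a broad, dim population in the dump channel. The FMO displays autofluorescence and spillover, but it cannot display binding by antibodies that were never added. This holds on a sorter just as on an analyzer.

The essential addition is an isotype tube, used as follows.

1. Stain FcεR1α in its own channel, alongside CD11b/Gr-1, to follow the mast cells.
2. Divide cells from the same culture among the full stain, the FMO and the isotype tube. In the last, retain the rest of the panel and replace each dump antibody with a control of the same isotype, fluorochrome and concentration. Treat all three identically.
3. Record the controls before sorting. If the isotype tube stains above the FMO, place the boundary above its dim population. If they agree, retain the FMO boundary.
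4. Run fully stained fresh marrow and confirm that its positives clear the boundary. Raising a gate can misclassify dim true positives, and isotypes may be more or less sticky than the antibodies they replace.
5. Collect and report lineage-negative FcεR1α-positive and FcεR1α-negative cells separately.

Moving the gate leaves the binding in place. Its mechanism is uncertain, and Fc block has not been shown to prevent it. If the background must be lowered, incubation with heparin can suppress it, although the dose and the effect on true staining are not established. Compare isotype tubes without heparin and across a range of doses, and adopt it only if background falls while true staining survives. Otherwise, titrate the antibodies or try another fluorochrome.

Keep the FMO for judging spillover spread, and sort on the isotype boundary whenever that tube stains higher.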